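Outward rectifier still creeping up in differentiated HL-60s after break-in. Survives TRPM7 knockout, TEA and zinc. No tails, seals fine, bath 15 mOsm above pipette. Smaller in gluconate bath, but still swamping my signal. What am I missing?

It's probably anion current through VRAC (LRRC8), which needn't show tails. Dialysis can activate it despite a slightly hypertonic bath, and gluconate still permeates, so you likely need a blocker.

1. Confirm with 100 µM NPPB or 10 to 20 µM DCPIB. Check it spares your signal, then include it throughout.
2. Replace most chloride on both sides with gluconate, using an agar bridge and correcting free calcium, zinc and junction potentials. Keep internal ionic strength near 150 mM, since lowering it activates VRAC.
3. If blockers affect your signal, try amphotericin perforated patch. It should keep VRAC quiet, but you can't dialyse in chelators or messengers.
4. Avoid positive pipette pressure. Adding 50 mM mannitol may help, but a lack of effect doesn't exclude VRAC.

If the current persists, try 10 mM internal BAPTA for calcium-activated chloride current. Otherwise, LRRC8A knockout is the cleanest fallback. Meanwhile, measure at the contaminant's reversal potential if your signal allows.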